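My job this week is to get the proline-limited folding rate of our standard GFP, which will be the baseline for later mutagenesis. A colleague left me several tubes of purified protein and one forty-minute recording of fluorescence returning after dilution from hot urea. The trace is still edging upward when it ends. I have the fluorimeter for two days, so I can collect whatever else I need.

Most people would fit the curve and label its slowest phase proline isomerization, since a mature chromophore survives unfolding. But the stock may also hold misfolded, immature protein that refolds and then matures. This typically gives 10–20% of recovery, and mistaking it for the proline phase would make my rate roughly eightfold too low. Forcing two exponentials should also drag the slow rate down. Here is what I will do instead.

1. I will heat the protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, then dilute 100-fold into aerated buffer at 25 °C. Undenatured protein read alongside will correct for bleaching.

2. I will denature a second aliquot with 5 mM dithionite added, then dilute into the same buffer without dithionite. Fitting F = A[1 − exp(−kmat·t)] gives its maturation rate. Each later mutant will need its own measurement.

3. I will record both for about five maturation half-times, allowing over three hours, with early readings no more than 25 seconds apart. Forty minutes is too short.

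4. I will fit the unreduced sample to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. I expect rates near 1.5, 0.15 and 0.02 min⁻¹, and will drop the third term if it is unsupported.

5. If k3 agrees with kmat within uncertainty, I will assign it to maturation and draw a separate branch from unfolded immature protein through folded dark protein to fluorescent protein. Otherwise, I will investigate trapped intermediates or aggregation. Should kmat approach k2, I will fix k3 at kmat and flag the amplitudes as uncertain.

6. Given a match, I will report k2 as the conventionally proline-limited rate, A1/(A1 + A2) and A2/(A1 + A2) as folding fractions, and A3/(A1 + A2 + A3) as the maturation share. I will state whether the yield includes A3.

The immature population remains an inference, so I will also test whether the tail disappears without oxygen.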